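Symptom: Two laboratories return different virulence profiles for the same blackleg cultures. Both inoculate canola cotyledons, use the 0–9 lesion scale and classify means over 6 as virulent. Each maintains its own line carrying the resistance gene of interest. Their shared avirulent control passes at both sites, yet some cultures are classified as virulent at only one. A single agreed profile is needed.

Compare the host lines first. The same gene can hold an avirulent isolate near 3 in one genetic background and allow 7 or 8 in another, so a fixed threshold can create false virulence. Isolates differ in their sensitivity to this effect, which is why a shared control may pass on both lines.

To resolve the disagreement, verify both seed stocks and grow them beside a homozygous line known to express that gene strongly, such as a Topas introgression line. Calibrate all three with several avirulent standards, which should give about 2–5, and a virulent standard, which should exceed 8. Inoculate the disputed cultures onto these lines and the susceptible parent, repeating any test where the parent does not pass about 8 by day 14. Assess roughly 32 lesions from eight plants at 10 and 14 days.

Let the validated line decide. Nearly parental disease means virulence, and clear restriction means avirulence. Until then, leave the disputed cultures unclassified. These ranges have limited support, so base the final cutoffs on your own standards.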